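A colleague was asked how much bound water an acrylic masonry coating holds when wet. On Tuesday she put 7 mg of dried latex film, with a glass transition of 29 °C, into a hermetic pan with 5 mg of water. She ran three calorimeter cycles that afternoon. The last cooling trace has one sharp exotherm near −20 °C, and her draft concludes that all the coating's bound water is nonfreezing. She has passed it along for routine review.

The draft's zero for freezing bound water may be false, and its total bound water could be anywhere from a sixth to a half too low. An afternoon of cycling probably leaves the film's interior short of water. She should weigh fresh dry pieces, leave them submerged in plenty of deionized water for a week, and only then load the pans. Daily weighing of spare pieces will show whether uptake has leveled off. If cooling still reveals nothing between −40 and −50 °C, she should extend the soak before calling that fraction absent.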